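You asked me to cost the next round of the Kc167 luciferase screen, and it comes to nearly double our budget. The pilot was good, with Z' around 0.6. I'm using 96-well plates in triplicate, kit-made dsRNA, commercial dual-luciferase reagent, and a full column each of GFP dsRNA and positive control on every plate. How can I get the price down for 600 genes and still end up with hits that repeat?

I would move to 384-well plates, screen in duplicate and reserve about a fifth of the budget for confirmation. Your current design needs about 24 plates of 96 wells. The new one fits on four to six plates, at roughly a quarter of the volume per well, cutting luciferase reagent by around three quarters or more.

Start with about 10,000 to 15,000 cells and 250 ng dsRNA per well for bathing, or scale down your current transfection mix. Twelve GFP and six positive control wells scattered across each plate are enough. Run one control plate first, and proceed if Z' stays near 0.5 or above. Test half-strength reagent volumes on that plate too, but keep both luciferases, since the second helps expose toxicity and transfection artifacts. Include wells with no dsRNA and with a second, unrelated control dsRNA on that plate, because a control can occasionally silence a fly gene through a short match and shift the baseline despite a good Z'. Replace the GFP dsRNA if it alone reads low.

For dsRNA, scale kit reactions down to 5 µL, which should give ample material, or use bulk T7 polymerase and NTPs. Get a quote for ready-made dsRNA or templates from the DRSC before buying 600 primer pairs.

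If you cannot dispense or read 384 wells reliably, use half-area 96-well plates in duplicate with four wells of each control. That should still cut assay reagent by more than half.

Then retest the top 30 to 50 genes in triplicate with a second, nonoverlapping dsRNA, which catches off-target hits that a third primary replicate would simply repeat.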